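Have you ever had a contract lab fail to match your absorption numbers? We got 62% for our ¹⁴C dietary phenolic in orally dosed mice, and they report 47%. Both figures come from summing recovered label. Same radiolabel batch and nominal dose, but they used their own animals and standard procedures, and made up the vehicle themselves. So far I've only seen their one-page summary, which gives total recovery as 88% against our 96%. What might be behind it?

My first suspect is incomplete collection at their end, with a vehicle difference close behind. Their recovery is 8 points lower and their absorption 15 points lower, so lost urine could explain about half the gap, but probably not all of it.

Mouse urine readily dries on cage surfaces or soaks into faeces, where it gets scored as unabsorbed. Low urine with a cursory cage wash would suggest this, and rinsing with water then 50% methanol at each collection helps. Check also that you both count cage wash and tissues as absorbed, stop at the same time and divide by the measured dose. Even scaled to your recovery, their figure is only about 51%. If your 96% includes exhaled CO₂, ask whether they trapped it too, since missing it lowers both recovery and apparent absorption.

If their faecal label really is higher, look at formulation and feeding. A suspension can absorb less well than a solution, and phenolics can oxidise on standing, so have them prepare your recipe fresh and match your fasting period. Strain, diet and gut flora come next, since many phenolics are absorbed after bacterial breakdown.

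Ask for individual animal results by sample and time, dose assays and the vehicle recipe. An early urinary deficit suggests vehicle or feeding, while a late one suggests flora. If that doesn't settle it, have them compare your preparation with theirs in four mice each, using your collection procedure.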